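A researcher who buys rd6 mice naturally assumes that their retinal degeneration comes from rd6. A colony can also harbour rd10, a recessive mutation missed by routine testing, and pups with two copies lose their photoreceptors much faster.

Chick embryos can mislead too. Staining for the viral protein Gag is meant to reveal an injected vector, but inherited viral sequences also produce it. In both animals, a stock's own genetic baggage is mistaken for the thing being studied.

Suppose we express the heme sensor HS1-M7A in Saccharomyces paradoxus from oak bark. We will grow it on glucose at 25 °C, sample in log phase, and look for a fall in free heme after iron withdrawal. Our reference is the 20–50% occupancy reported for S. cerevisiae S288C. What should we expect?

The reference strain has baggage of its own. Its counterpart to rd10 or inherited Gag is a transposon in HAP1, which raises free heme. A wild relative without that defect may leave M7A empty, appearing both heme-starved and unresponsive to iron.

Within S. cerevisiae, the familiar range depends on defective Hap1. Healthy W303, where Hap1 works, usually has nearly empty M7A and about 70% occupancy of the higher-affinity HS1. Another species needs its own pilot. Calibrate both sensors in the isolate with heme-depleted and permeabilized, hemin-saturated cells, then read untreated cultures. If M7A is near zero and HS1 substantially loaded, follow iron withdrawal with HS1.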